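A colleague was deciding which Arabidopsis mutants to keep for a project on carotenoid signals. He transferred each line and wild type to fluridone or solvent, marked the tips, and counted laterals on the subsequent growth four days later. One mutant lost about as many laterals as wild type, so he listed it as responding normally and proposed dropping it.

That decision rests on half the response. Fluridone suppresses laterals on new growth but increases their actual number on pre-existing root, probably through transient auxin accumulation. This mutant could lack the increase entirely and still pass his test. He should count above the marks too, comparing each zone with its own genotype's solvent control, and then compare those responses with wild type. Adding the zones together could cancel the effects. Keep the line until both have been scored, ideally from daily images so that a delayed response is visible.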